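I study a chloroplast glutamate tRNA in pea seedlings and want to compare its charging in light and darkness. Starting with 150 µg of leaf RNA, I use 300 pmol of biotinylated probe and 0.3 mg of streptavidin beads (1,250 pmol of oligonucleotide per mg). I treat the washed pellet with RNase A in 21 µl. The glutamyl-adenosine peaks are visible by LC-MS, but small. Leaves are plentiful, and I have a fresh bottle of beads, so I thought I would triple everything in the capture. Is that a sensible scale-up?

Scale up only the RNA for now. The starting bead mass is 1.25 × probe ÷ capacity, and 1.25 × 300 ÷ 1,250 is the 0.3 mg you already use. Your product has to be released as well as captured, and a bigger pellet in the same tiny digest can lose over half the signal, possibly by hindering the enzyme. Tripling everything could therefore cancel the benefit of the extra leaves. Additional probe is not a dependable gain either.

Try 300 µg of RNA with the probe and digest unchanged. Expect larger peaks, though not necessarily double.

The bead effect has a narrow evidence base, so check it with your material. Divide one leaf extract among triplicate captures with 0.15, 0.3 and 0.6 mg. For each, calculate (summed 2′ and 3′ areas ÷ internal standard area) × (total supernatant volume ÷ aliquot volume). Adopt the smallest pellet that performs about as well as the best, and give light and dark samples identical amounts of beads and RNA.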